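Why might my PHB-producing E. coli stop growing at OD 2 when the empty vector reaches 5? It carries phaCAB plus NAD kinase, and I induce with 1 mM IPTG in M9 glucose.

The likeliest cause is overinduction. At 1 mM IPTG, making four enzymes is a heavy burden in M9, and an active PHB pathway also drains the acetyl-CoA and NADPH needed for growth. Try 0.05 to 0.1 mM IPTG at 30 °C, inducing at OD 0.8 to 1 from a fresh transformant.

Three other causes are worth considering, in this order:

- Excess NAD kinase may be depleting NAD and upsetting redox balance. If phaCAB alone grows well, put the kinase behind a weaker ribosome binding site or on a lower-copy plasmid.
- Stressed cells may be excreting enough acid to overwhelm M9. If the pH at the plateau is near or below 6, add 50 to 100 mM MOPS at pH 7.2 and use baffled flasks filled to 10 to 20%.
- Glucose may be running out because carbon is going into polymer and by-products, particularly if you use the standard 4 g/L. If none remains, raise it to 10 to 20 g/L, with the extra buffer.

One flask experiment should separate these. Grow the empty vector, phaCAB alone and the full construct at 0, 0.05, 0.2 and 1 mM IPTG, adding a kinase-only strain if you have one. Measure pH and residual glucose when growth stops. Recovery at low IPTG points to expression or pathway load, and a defect only in strains carrying the kinase points to cofactor balance. Poor growth even without IPTG suggests leaky expression, which calls for tighter repression or fewer plasmid copies.

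Compare dry weight and PHB content at 24 and 48 hours as well, since granules scatter light and make OD an unreliable measure of biomass. Choose the condition giving the most PHB per litre, which may not be the one with the highest OD.

If tuning is not enough, add 2 g/L casamino acids to ease the biosynthetic load and delay induction until about OD 2, so that much of the biomass forms before production starts.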